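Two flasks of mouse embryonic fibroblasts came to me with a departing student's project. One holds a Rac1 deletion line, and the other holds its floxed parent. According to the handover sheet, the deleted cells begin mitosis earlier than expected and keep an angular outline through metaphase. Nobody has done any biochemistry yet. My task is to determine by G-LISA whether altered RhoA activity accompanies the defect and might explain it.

Since the trouble appears at division, I need to sample cells that are about to divide. An ordinary flask mostly contains cells in G1 and S, and their normal signal could swamp a RhoA increase limited to G2. A G2 fraction is therefore the sample I cannot omit.

I will set up three conditions for each line. The first stays asynchronous in vehicle. The second receives 2 mM thymidine for 16–18 hours, fresh medium for 8–9 hours, and thymidine again to hold it at G1/S. The third receives the Cdk1 inhibitor RO-3306, starting near 9 µM for 16–20 hours, to hold it in G2.

Before using the kit, I will profile DNA content and settle on the briefest blocks that give healthy, similarly enriched cultures. Then I will stagger the treatments for a shared harvest, adjusting seeding so that all dishes end equally subconfluent. Serum stays the same throughout.

Harvest timing worries me most. These mutants already enter mitosis early, so any wait after washout could leave me comparing mitotic mutants with G2 parents. I will have cold buffer ready and lyse the moment the drug comes off. After matching protein concentrations, I will compare the lines condition by condition, and do the whole experiment on at least three separate occasions.

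Spare lysate will go on blots. Cyclin E should mark G1/S, and the G2 samples should have abundant cyclin B1 but little phospho-histone H3. Cleaved caspase 3 will flag dying cultures. I also need total RhoA and phosphorylated myosin light chain relative to its total.

If RhoA is raised, I will try restoring rounding with Y-27632 or 5 µM blebbistatin, then test GEF-H1 knockdown. Any rescue must hold in movies of unarrested cells, because the blocks may disturb signaling. The case for G2 comes from kidney cells alone, so I will stay open to another phase in fibroblasts.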